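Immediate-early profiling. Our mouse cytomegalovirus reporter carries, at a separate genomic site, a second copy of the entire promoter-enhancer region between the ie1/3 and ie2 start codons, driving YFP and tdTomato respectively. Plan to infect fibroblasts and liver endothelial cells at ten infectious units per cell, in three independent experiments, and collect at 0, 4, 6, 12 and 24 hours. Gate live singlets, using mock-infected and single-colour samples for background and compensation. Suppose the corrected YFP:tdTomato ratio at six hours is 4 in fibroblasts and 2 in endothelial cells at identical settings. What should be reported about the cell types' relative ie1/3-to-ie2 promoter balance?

A cell exposed to ten infectious units will usually receive several genomes, which reach the nucleus and begin transcription within roughly an hour or two. Every genome carries both reporters, so differences in the number delivered largely cancel within the colour ratio. Fluorophore brightness and detector sensitivity then cancel when the two cell types are compared at identical settings.

Each new reporter molecule remains dark until it matures, and tdTomato generally takes longer than YFP. A cell type that starts expression later could therefore look more YFP-rich. Assuming steady synthesis and rough maturation half-times of one hour for tdTomato and twenty minutes for YFP, five hours of expression inflates the ratio about 1.25-fold, and three hours about 1.45-fold. Even a two-hour lag thus produces only about a 15% difference, far short of twofold. If endothelial cells are the slower starters, this would shrink the observed contrast. Further maturation during comparable harvesting waits would only reduce the bias.

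By six hours, the cell has also moved into early gene expression, and IE3 can feed back on the major immediate-early promoter. However, both fluorescent proteins are stable over this interval, so the cell retains its record of earlier activity. Feedback is part of how these promoters behave during infection, and it means the result describes accumulated output, without specifying the transcription rate at harvest.

The report should state that the ie1/3-to-ie2 balance, measured as cumulative reporter output over the first six hours, is about twofold higher in fibroblasts than in liver endothelial cells. The individual values of 4 and 2 are not absolute ratios of promoter strength, because the colours are not calibrated against each other. The separate channel intensities and four-hour ratios should accompany the result to show how the difference develops.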